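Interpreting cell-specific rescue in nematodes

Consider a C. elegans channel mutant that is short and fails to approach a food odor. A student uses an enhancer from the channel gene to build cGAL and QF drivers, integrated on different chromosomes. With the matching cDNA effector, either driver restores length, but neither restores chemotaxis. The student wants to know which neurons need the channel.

Before proposing additional neurons, assay each driver without its effector in otherwise normal worms, at the rescue copy number, beside matched driver-free controls. A gene's own enhancer fragment can impair one trait and conceal its rescue while another recovers. Switching activator and chromosome preserves that fragment. If both drivers impair chemotaxis, repeat the rescue without the fragment, using an unrelated enhancer that covers the same neurons and is harmless alone. If neither does, missing cells become more plausible. The evidence comes from a single fly enhancer, so let these controls decide.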